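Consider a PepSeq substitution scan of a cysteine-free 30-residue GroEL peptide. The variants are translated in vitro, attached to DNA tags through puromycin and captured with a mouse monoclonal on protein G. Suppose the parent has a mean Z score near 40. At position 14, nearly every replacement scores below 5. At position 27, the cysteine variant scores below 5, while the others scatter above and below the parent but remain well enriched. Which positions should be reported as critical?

Only position 14 qualifies, because chemically varied replacements agree there. In this assay, introducing one cysteine can lower enrichment at any position, including those outside the epitope. The cause is uncertain, and buffer-only controls do not remove the loss. The remaining scatter at position 27 is also unremarkable, since flanking substitutions can shift scores widely without a consistent direction by amino acid. Include cysteine controls at other flanking positions to see whether the loss recurs. Report position 14 as critical, and do not call a contact at position 27.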